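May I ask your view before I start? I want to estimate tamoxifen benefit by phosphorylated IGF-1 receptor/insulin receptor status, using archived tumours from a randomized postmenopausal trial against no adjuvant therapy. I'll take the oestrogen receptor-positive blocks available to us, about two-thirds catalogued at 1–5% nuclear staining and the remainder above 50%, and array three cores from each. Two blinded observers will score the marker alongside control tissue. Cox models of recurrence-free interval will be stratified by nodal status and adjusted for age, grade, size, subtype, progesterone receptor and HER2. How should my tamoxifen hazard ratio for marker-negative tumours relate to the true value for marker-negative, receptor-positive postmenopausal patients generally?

Tamoxifen works by blocking oestrogen receptor signalling, so its benefit depends on the tumour relying on that receptor. Strongly positive cancers generally do, whereas those with 1–5% staining often behave like receptor-negative disease and gain much less. That makes me stop at your mix of blocks. Such low expressers are normally only a few percent of receptor-positive cancers, yet they make up two-thirds of yours.

Would that move the estimate much? For a rough illustration, take hazard ratios of 0.5 in high expressers and 0.9 in low expressers. If your marker-negative group has the same mix as the whole collection, averaging on the log scale gives about 0.74, while the usual patient population would be near 0.5. Randomization keeps the comparison fair within your sample, but cannot make that sample representative. Adjusting for progesterone receptor and subtype won't repair it either, since the model still averages the treatment effect over these patients.

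So I'd expect your hazard ratio to lie closer to 1 than the true general value, understating the benefit. If marker status tracks receptor level, the marker-by-treatment interaction could be distorted too.

I'd first check the catalogue by restaining for oestrogen receptor, since that distribution is so unusual, and try to obtain more blocks. Then estimate the tamoxifen effect separately in low and high expressers. The group above 50% will be your better guide to typical patients, though with a wider confidence interval.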